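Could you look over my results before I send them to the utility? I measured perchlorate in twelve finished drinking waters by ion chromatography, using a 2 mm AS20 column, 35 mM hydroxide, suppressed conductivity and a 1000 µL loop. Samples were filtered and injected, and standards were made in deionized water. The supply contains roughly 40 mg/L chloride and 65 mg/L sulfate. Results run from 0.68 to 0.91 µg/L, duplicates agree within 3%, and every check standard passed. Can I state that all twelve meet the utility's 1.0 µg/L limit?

No, all twelve may exceed it. With a loop that large, ordinary tap-water anions form a broad peak, and perchlorate is distorted on its tail. Near 1 µg/L, expect readings roughly 30–50% below the truth. Your duplicates share that error, while your check standards lack the salts that cause it. Using peak height will not cure it.

1. Measure your own recovery first, because findings differ between laboratories. Confirm the chloride, sulfate, nitrate and carbonate levels, and spike a similar perchlorate-free water at 1 and 5 µg/L. Divide each response by that of an equal deionized-water standard.

2. Do this at 500, 750 and 1000 µL. Choose a volume giving 85–115% recovery with adequate sensitivity. Let the low spike decide, since the proportional loss grows as concentration falls.

3. If no volume works, remove the anions, as you have too little perchlorate to dilute. Rinse barium/silver/hydrogen-form cartridges with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Add calcium chloride beforehand if calcium is low or unknown, because the barium resin needs it. Require a resolution of at least 1.3 from neighbouring peaks.

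4. Put blanks and low spikes through the same treatment. Some loss can remain, and a reporting limit near 1.5 µg/L is realistic, so you must validate anything lower before judging compliance.

5. Confirm borderline samples with matrix-matched standards or mass spectrometry. Large standard additions may understate the loss.

For the existing data, divide each reading by the recovery at 1000 µL and about 1 µg/L. If that were 0.6, your range would become about 1.1–1.5 µg/L. This figure is provisional until you have measured yours. Tell the utility that these are probable exceedances awaiting confirmation.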